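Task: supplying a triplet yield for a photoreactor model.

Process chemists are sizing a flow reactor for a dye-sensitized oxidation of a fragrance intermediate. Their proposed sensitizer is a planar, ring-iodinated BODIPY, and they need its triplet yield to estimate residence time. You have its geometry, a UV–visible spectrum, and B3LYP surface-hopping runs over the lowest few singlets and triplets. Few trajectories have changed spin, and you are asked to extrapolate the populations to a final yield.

Check the states before extrapolating.

Likely cause: The runs may contain only ππ* states, which barely couple to one another. Strong spin–orbit coupling comes from iodine lone-pair (nπ*) charge-transfer states roughly 2 eV above S1. Adding roots alone is insufficient, because B3LYP can underestimate these by more than 1 eV despite a good spectrum, and halving a gap roughly quadruples the mixing.

Remedy:

1. Obtain about ten ADC(2) roots of each spin, adding more until every iodine's nπ* states and the lowest C–I σ* states appear.
2. Compare functionals by orbital character, with an identical triple-zeta basis and pseudopotential. Include M06-2X and Tamm–Dancoff BHLYP.
3. Eliminate those that put these states far too low, even if the survivors overshoot S1 by 0.4 eV.
4. Check the best survivor along the relaxation path and out-of-plane bends.
5. Rerun with the strongly coupled high states included, then estimate the yield, allowing for fluorescence and other decay.

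Limits: Yields obtained this way have had little validation. Ask for a singlet-oxygen yield measured against a standard before the reactor dimensions are fixed.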